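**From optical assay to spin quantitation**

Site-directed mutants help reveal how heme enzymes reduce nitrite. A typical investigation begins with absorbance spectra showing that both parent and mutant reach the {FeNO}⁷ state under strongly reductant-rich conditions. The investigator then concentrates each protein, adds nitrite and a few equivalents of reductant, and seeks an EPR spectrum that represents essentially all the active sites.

Whether this succeeds depends on how well the heme retains NO. A parent enzyme that rapidly forms a stable complex can be frozen promptly. A leaky mutant stays nitrosylated only while electrons are available to make more NO, and a few equivalents are soon gone.

Such a protein needs an independent source of NO to oppose dissociation. Treat 60 µM enzyme with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, anaerobically at pH 7, for 30 minutes. Next introduce a thirtyfold molar excess of diethylamine NONOate over enzyme, from alkaline stock. Close the vessel and allow 60 minutes before freezing under anaerobic conditions. The signal can grow to two or three times its unaided size, approaching complete occupancy.

The long incubation matters because an unfavorable reduction apparently advances only as the proximal ligand slowly dissociates. Experience with different mutants is limited, so set the final time from the plateau of the heme spectrum and verify the yield against a Cu-EDTA spin standard. The largely five-coordinate product is not necessarily a catalytic intermediate.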